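When you map a zinc site by mutagenesis, a predicted ligand may tolerate alanine yet respond to lysine or cysteine. It is tempting to call the contact confirmed and assume that water replaces the missing side chain. That inference is unsafe. In the dopamine transporter in cultured cells, lysine and cysteine lower high-affinity zinc potency severalfold at a position that probably does not contact zinc. Cysteine also deepens maximal inhibition. Stable simulations do not validate the contact either, and long loops modelled without a template are unreliable.

The first three steps below are a workable way to characterize mutants, though they do not identify contacts.

1. Check surface expression and basal activity before interpreting any mutant.
2. Titrate zinc beside wild type and a known-ligand mutant. For uptake assays, start with 0–10 mM zinc chloride and a 5-minute preincubation.
3. Subtract nonspecific uptake, normalize to zero zinc, and fit one or two components. Separate high-affinity from background inhibition, and potency from maximal inhibition. An IC50 is not a binding constant.
4. When alanine leaves high-affinity inhibition unchanged, check the model against structural evidence as described below. The first thing to try next is alanine at other candidates, pursuing any that weaken or remove that component.

The lysine and cysteine effects occur without gross loss of expression or transport. Possible explanations are repulsion at a distance by positively charged lysine and a new thiol contact from cysteine. Testing other candidates is useful whichever explanation holds.

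Results differ between labs, so check this in your own system by measuring candidate-to-zinc distances in any available zinc-bound experimental structure. About 2–2.5 Å supports contact despite a silent alanine, while a much longer distance means testing closer residues.

This pattern is established for one extracellular-loop aspartate, D206 of the human dopamine transporter, assayed by MPP+ uptake in HEK293 cells. In the transporter's cryo-EM structure, zinc binds H193, H375, E396 and D191, with D206 about 15 Å away. That structure captures one inhibitor-bound, outward-open state, but outweighs a modelled loop. Lysine can still be informative: at the real ligand H193, it removes the resolvable high-affinity component. A silent alanine alone does not exclude contact, since some proteins bind zinc despite lacking a usual ligand. At untested sites, assume that modest shifts could mislead.

By default, take the silent alanine seriously and leave the contact unassigned while you question the model, test other candidates and seek structural evidence.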